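A hasty reader, seeing normal viral yield from cells kept throughout in an acidification blocker, would decide that the drug does nothing. Yet the same dose, first added during rapid replication, can reduce yield sharply. Cells may adjust to long treatment, or the sudden change may itself do harm.

Equally, mutant mice that balance normally on a turning rod may seem unimpaired. If they have had previous sessions, practice may be hiding a deficit that untrained animals would reveal. In both cases, an established challenge shows less effect than a fresh one.

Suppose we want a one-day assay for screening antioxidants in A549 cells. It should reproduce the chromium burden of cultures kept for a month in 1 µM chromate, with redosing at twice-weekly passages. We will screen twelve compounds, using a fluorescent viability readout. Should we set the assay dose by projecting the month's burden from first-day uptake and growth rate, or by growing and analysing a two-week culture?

Projection assumes that what happens at first exposure keeps happening.

- The fresh challenge is late drug addition, a first rod session, or the first day of chromate.
- The established challenge is continuous drug, a familiar rod, or weeks of chromate.
- The diminished quantity is inhibition, the visible deficit, or possibly chromium burden.

The first two mistakes underestimate a fresh effect, whereas ours would overestimate a sustained one. We could overload the screen and discard compounds that protect at the relevant burden. No shared mechanism is implied.

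Choose the two-week culture. For unknown reasons, and on evidence from one laboratory, passaged A549 cells can maintain only about a third of their 24 h chromium level despite fresh doses and reduced growth. Measure weekly to confirm a plateau, at a fixed interval after dosing. Then expose fresh cells for 24 h to 0.1–1 µM, including 0.35 µM, at the same harvest density, and interpolate the screening dose from their measured burdens.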